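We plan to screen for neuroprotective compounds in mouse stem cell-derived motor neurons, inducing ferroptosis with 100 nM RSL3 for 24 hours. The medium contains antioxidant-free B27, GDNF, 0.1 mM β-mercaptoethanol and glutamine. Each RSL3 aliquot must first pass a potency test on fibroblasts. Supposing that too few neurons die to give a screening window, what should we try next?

Best answer: Most people would blame degraded drug, but your potency test excludes that.

Look instead at what every well contains in bulk, because a mild ingredient in large excess can reshape the response to something else. In bacterial cultures, strong phosphate buffer can do nothing alone and yet turn an organic acid from a growth stimulant into an inhibitor.

You have a thousand β-mercaptoethanol (BME) molecules per RSL3. This thiol can suppress the killing, probably by quenching radicals, even with your B27 and an inducer downstream of cysteine supply. Good compounds would have nothing left to rescue.

Some labs see this and others don't, so compare media with and without BME in one differentiation. Replace the medium completely, keep BME out of that arm's drug dilutions, and check vehicle-well health. Titrate RSL3 twofold from 2 µM to below 1 nM. If killing appears and 1 µM ferrostatin-1 prevents it, screen without BME at a dose from that curve.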